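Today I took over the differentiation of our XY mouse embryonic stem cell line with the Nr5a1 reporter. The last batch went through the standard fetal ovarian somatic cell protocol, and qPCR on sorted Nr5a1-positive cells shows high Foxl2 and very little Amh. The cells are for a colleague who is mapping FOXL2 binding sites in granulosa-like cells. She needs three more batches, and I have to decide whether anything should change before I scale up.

An XY line with high Foxl2 and little Amh would be a problem if the job were to make Sertoli-like cells. The protocol steers even male lines toward an ovarian fate. In that case I would add 20 μM IWR1 on day 4 to inhibit WNT signaling, retain BMP4 and FGF9, and collect around day 8.

But she is mapping FOXL2 in granulosa-like cells, so the fate I'm getting is the one she needs. The qPCR is what this protocol should produce, and the Y chromosome gives me no reason to doubt it. IWR1 would lower expression of the very factor she wants to pull down.

I'll therefore run the standard protocol. The early steps stay as they are, and day 4 medium gets the usual 20 ng/mL BMP4 and 2 ng/mL FGF9. I'll harvest on the same day as last time, sort the Nr5a1-positive cells and repeat the routine qPCR on each batch. I can start expanding the line tomorrow.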